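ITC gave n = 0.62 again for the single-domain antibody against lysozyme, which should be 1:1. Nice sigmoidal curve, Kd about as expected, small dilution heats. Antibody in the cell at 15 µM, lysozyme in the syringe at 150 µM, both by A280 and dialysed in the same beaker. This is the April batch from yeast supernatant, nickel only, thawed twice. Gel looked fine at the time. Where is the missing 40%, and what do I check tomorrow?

Most likely the cell holds only about 9 µM of active antibody. Either yeast pigment is inflating A280, which is common after nickel alone, or some protein is misfolded, clipped or aggregated. Both leave the Kd looking right.

Tomorrow I'd go in this order:

1. Recheck both extinction coefficients. Lysozyme should use about 2.65 for 1 mg/mL, or 38,000 per molar per centimetre. It would need to be 1.6 times stronger than you think to explain this.
2. Spin the antibody hard and scan from 240 to 500 nm. Loss on spinning means aggregates, while colour, a persistent tail above 320 nm or A260/A280 above about 0.7 suggests contaminants. Pichia pigment gives a broad peak near 400 nm.
3. Run a BCA. Around 9 µM points to an A280 error, and around 15 µM to inactive protein.
4. Run fresh reducing and nonreducing gels, looking for clipping, disulfide-linked dimers or a glycosylated smear.
5. If it's still unclear, run size exclusion with and without excess lysozyme. Antibody that fails to shift is your inactive fraction.

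If it's Pichia pigment, it can cling to the antibody through high salt and anion exchange. Rebind to nickel, wash with 20 column volumes of buffer containing 1% LDAO detergent to release it, then 30 without, and elute. Dialyse well, since leftover detergent adds heats, then rescan and recheck n. Size exclusion should clear aggregates. If inactive monomer remains, purify on immobilised lysozyme or make a fresh batch, and freeze single-use aliquots.

Your existing runs are probably usable. Provided the lysozyme concentration holds, fix n at 1 and fit the cell concentration, and the Kd and enthalpy should stand.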